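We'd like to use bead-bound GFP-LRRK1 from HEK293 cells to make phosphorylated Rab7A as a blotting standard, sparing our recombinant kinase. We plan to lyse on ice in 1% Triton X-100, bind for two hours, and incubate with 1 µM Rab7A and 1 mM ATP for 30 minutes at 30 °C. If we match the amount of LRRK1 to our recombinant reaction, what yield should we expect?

Matching two enzyme preparations by amount assumes that a molecule from one works as well as a molecule from the other. But they reach the tube by different routes, and the conditions that free a protein from cells can reduce its activity without reducing its quantity. Your bead-bound kinase passes through a detergent lysis, so equal bands may promise more product than you get, and you could waste time blaming the Rab7A stock.

For LRRK1 the direction is known, although the size is poorly established. Expect a yield clearly below that of the recombinant reaction, because kinase isolated from 1% Triton has low activity even when it pulls down well. Disruption of an active multimer is one untested explanation.

To get nearer the recombinant yield, prepare the cells in 0.3% CHAPS or 1% digitonin and wash without Triton. Before scaling up, run a small reaction beside the recombinant one and compare phospho-Rab7A over total Rab7A, divided by LRRK1 signal. The cell samples that you later blot against this standard can stay in Triton, which extracts about twice as much Rab7A as either alternative.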